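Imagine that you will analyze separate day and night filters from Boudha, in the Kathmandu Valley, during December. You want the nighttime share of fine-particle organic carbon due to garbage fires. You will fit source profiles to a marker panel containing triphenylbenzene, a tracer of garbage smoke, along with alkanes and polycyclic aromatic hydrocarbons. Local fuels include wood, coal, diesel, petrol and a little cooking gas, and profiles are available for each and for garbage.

Most people would first fit the large sources, skip gas, and trust the tracer to hold garbage steady.

Question 1. What does that approach miss?

It misses how strongly the answer depends on the source list. For Kathmandu Valley winter air, a marker fit without gas gives about one and a half times the garbage carbon of a fit with it, even when triphenylbenzene is included. Gas itself receives merely a percent or two of organic carbon.

Question 2. If the run without gas leaves less carbon unassigned, is it better?

That does not follow. In the valley's winter models, omission shrinks the remainder and raises coal as well as garbage, while fit statistics scarcely change. None of this establishes which garbage value is more accurate.

Question 3. What should you calculate and report?

Use the model containing gas as your base, then rerun the same filters with that profile alone removed. Compare each source's change with its model uncertainty. Report the base value when the change is within that uncertainty, and both values when it is larger.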